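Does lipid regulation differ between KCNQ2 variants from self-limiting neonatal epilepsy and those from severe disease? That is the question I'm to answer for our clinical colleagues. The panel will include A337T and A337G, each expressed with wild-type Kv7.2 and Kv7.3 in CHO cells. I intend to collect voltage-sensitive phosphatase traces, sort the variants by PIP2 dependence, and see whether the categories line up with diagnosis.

Each trace comes from stripping PIP2 out of the membrane and scaling the falling current to its starting value. That preserves speed but discards how well resting PIP2 supported the channel. The two A337 variants decay some three to five times more slowly than wild type while needing more lipid. Sorting on decay would put them in the wrong category and carry that error into the clinical comparison.

I need a separate measure of requirement. For every variant and wild type, I'll record pA/pF at +40 mV with and without PIP5K, which makes PIP2, checking that wild type rises. Then I'll measure decay over 10 seconds at +100 mV and recovery over 30 seconds at −20 mV.

I can't assume that other residues behave like A337, so each slow variant gets judged on its own currents. Normal baseline with little gain still fits tighter binding, while low current with poor rescue calls for trafficking and conduction checks. Those that start low and catch up will enter the severity comparison as needing more PIP2 and responding slowly, with affinity left open.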